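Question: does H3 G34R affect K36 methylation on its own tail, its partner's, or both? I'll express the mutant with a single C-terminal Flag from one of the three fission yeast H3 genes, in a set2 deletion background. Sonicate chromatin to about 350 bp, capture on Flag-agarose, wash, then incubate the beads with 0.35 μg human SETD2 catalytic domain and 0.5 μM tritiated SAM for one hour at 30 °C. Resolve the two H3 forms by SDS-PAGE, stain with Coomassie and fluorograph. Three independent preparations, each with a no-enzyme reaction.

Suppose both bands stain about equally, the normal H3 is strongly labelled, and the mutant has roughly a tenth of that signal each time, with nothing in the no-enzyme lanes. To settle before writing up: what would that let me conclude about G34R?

Let's follow one H3 molecule. It grows up without Set2, so K36 stays free. Through sonication and washing it should remain in its nucleosome, then it spends an hour with the same enzyme and SAM as the untagged H3. Equal staining makes the tenfold gap a difference per molecule.

Could Flag cause that? It sits at the C-terminus, far along the chain from K36, and tethering holds the whole particle, including normal H3. We would need it to suppress one tail tenfold, which is unlikely. Arginine 34, by contrast, must enter a narrow SETD2 channel that fits glycine.

Now, who sits beside our mutant? At 350 bp we capture about two nucleosomes, so the normal band mixes true partners with H3 from wholly normal neighbours, very roughly half each. Those neighbours could supply a strong signal even if partners were inhibited.

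So we can conclude that G34R strongly impairs SETD2 methylation of its own tail in vitro, while normal H3 on the same fragments remains a good substrate. That supports a cis effect without proving the partner untouched. To claim "own tail only", we should compare untagged H3 labelling in G34R-Flag and wild-type-Flag mononucleosomes, which also checks the tag.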